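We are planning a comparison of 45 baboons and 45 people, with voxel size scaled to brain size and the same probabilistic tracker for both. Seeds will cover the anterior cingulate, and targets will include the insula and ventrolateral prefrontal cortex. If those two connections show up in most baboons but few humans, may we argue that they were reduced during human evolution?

You would be comparing how well a narrow tract survives passage through broad ones in two differently proportioned brains. Streamlines are steered by the largest local signal. The same tract can therefore be traceable in one brain and lost in another, depending on what crosses it.

On the human side, this is a known source of false negatives: the cingulum, forceps minor and anterior thalamic radiation pull streamlines forward or backward before they can travel laterally. Macaque tractography finds the route, and baboons may be similarly easy, though that needs checking. Your evolutionary reduction could thus be a tracking failure.

Examine the deep frontal crossing in each species. Where lateral streamlines are scarce and anterior–posterior orientations prevail, align that species' brains and divide each direction's amplitude, voxel by voxel, by its standard deviation across individuals. Confine this to the crossing and track again as before. In humans it can recover most missing insular routes, though it is untested with multi-tissue deconvolution. Present both species' uncorrected results beside any corrected ones. If human routes emerge along the course seen in macaque tracing, the original gap in detection cannot support your argument.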